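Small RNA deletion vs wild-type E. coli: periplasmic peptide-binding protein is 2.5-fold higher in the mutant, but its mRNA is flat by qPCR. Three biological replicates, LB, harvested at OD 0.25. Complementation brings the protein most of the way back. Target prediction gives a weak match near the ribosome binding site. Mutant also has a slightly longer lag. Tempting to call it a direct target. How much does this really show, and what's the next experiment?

You have good evidence that the sRNA lowers this protein's abundance, probably post-transcriptionally, but not that it acts directly. An intermediate regulator, altered protein turnover or competition for Hfq could look the same, and weak predicted matches are common. The best next experiment is a compensatory mutation test.

1. Fuse the target's 5' UTR and first 10 to 15 codons to GFP under a constitutive promoter, including the predicted site but omitting most of the signal peptide.
2. Compare sRNA expression with empty vector in the deletion strain, including an unrelated UTR control.
3. If it represses, change two or three pairing bases in the sRNA and make complementary changes in the reporter, sparing the Shine-Dalgarno sequence and start codon.
4. Test all four combinations, checking that the mutant sRNA accumulates. Loss of repression with either mutation and rescue with both is strong evidence of direct pairing.

If the reporter does not respond, try a longer fragment, then measure protein stability. If rescue is ambiguous, map the site by in vitro structure probing.

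The lag hints that the overnight cultures differ. Protein outlasts mRNA, so if OD 0.25 was only two or three doublings from inoculation, extra protein inherited by the mutant could mimic increased translation. In that case, measure it in each strain's overnight culture. Either way, give both strains about ten exponential doublings before the next harvest.

If this is GcvB with DppA or OppA, those are established targets, and otherwise check whether your deletion lowers GcvB.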